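A hasty reader, seeing a fungus respond to fludioxonil after its sensor protein has been deleted, would dismiss the sensor. Yet the sensor is needed at doses that just inhibit growth. Far higher doses can reach the same stress pathway by an unknown route.

Lidocaine sets a similar trap. At 10 mM it releases the peptide CGRP from mouse nerves through two ion channels. At 30 mM, nerves lacking both channels release it too, partly by using internal calcium stores. Each assay records an outcome that can arise in two ways.

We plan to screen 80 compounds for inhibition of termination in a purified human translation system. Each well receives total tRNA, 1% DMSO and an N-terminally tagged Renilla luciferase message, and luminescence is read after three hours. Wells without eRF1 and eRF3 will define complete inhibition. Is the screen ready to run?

This screen also disables one route and watches only the end result, so any alternative route will shrink the apparent effect.

| Case | Disabled | Alternative | Readout |
|---|---|---|---|
| Fungus | Sensor | Unknown | Stress response |
| Nerve | Channels | Partly stored calcium | CGRP |
| Screen | Release factors | Probably stop codon misreading | Light |

True inhibitors could be discarded as inactive. Unlike the drug experiments, this one has no excessive stimulus to turn down, so change the readout.

Over hours, omitting eRF1 and eRF3 can leave luciferase activity almost unchanged, apparently because ribosomes continue past the stop and make enzyme that still works. Findings vary between labs, so run a pilot with complete, release-factor-free and elongation-factor-free reactions. Measure light and blot for the tag, with and without RNase A. If omission gives strong light and longer bands that survive digestion, score the compounds by those bands.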